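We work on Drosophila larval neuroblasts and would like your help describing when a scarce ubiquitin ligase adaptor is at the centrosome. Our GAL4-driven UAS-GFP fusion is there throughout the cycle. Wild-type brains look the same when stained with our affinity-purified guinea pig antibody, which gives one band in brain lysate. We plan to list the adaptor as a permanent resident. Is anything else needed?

You need movies of the adaptor at its native level. GAL4-driven excess can make a visitor look resident, while even a single-band antibody might recognize a permanent centrosomal protein. Both errors point the same way, so neither result confirms the other.

Knock mNeonGreen into the adaptor's own gene, keeping its promoter. If the signal is faint, use a tandem tag instead of stronger expression. Confirm normal development and division, then film neuroblasts with red tubulin through whole cycles, scoring arrival and departure. Until then, report both observations without claiming permanence.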